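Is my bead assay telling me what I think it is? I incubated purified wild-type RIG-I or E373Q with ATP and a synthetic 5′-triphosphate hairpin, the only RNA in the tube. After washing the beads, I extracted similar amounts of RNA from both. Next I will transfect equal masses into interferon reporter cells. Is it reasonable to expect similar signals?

Yes. E373Q yields essentially inactive RNA when pulled down from infected cells, apparently because, without hydrolysis, it stays trapped on abundant host duplexes and misses viral ligands. Your tubes contain only the hairpin, so nothing can take its place. Both proteins bind triphosphate RNA well, and both eluates contain the same molecule. Transfect equal, nonsaturating masses, subtract the signal from a beads-only control, and expect similar activity per nanogram. Keep your conclusion to binding of the purified hairpin, since this assay does not predict capture inside cells.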